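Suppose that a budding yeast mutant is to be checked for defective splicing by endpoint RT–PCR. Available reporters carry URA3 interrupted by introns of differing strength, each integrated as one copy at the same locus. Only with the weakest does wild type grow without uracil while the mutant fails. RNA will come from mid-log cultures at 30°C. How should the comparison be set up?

Unequal plasmid copy number is the customary worry, but single integrated copies dispose of it.

More important is that our knowledge of these reporters comes from a pass-or-fail test. When a small share of normal activity earns a pass, passing says little about how much remains. Mice with a receptor deleted from many neurons of a brain region can still perform tasks that depend on that region, possibly because the remaining neurons suffice.

Here the undemanding task is forming a colony. Wild type may manage it on a trace of spliced RNA, too little for a gel. Both lanes would then show mainly precursor, and a real defect could be dismissed. This happens with fission yeast ura4 reporters. In budding yeast it is a suspicion, which a pilot can settle.

Choose the reporter separately for each assay. Run about four constructs of graded strength in both strains, on plates and by RT–PCR, including an efficiently spliced one to show that product can be detected. Keep the weakest for growth. If it also gives a clear spliced band in wild type, it can serve for both. Otherwise, take an intermediate construct whose product is well above background in wild type and clearly reduced in the mutant, even if both strains grow with it.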